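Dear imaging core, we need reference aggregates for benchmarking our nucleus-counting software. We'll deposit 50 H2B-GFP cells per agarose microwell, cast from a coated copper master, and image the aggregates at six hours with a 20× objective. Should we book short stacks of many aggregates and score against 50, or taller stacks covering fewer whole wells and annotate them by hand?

A reference value has to describe what is actually in the picture, and your first option takes it from an earlier step. Between loading and collection, objects can become lodged in any rough surface they cross, so the earlier tally runs high.

If cells stop partway down your wells, short stacks will miss them. Software that correctly finds 35 nuclei would be marked as missing 15, and you might tune it to split nuclei that were whole.

Please book the taller stacks. Although cells don't adhere to agarose, separating it from even a coated master can leave walls that trap a tenth to a half of them, most for days. Those figures are tentative, but they make 50 only a maximum for the cells that found each aggregate. Cover rim to bottom in several wells from each casting, subtract cells outside the aggregate from those deposited, and use the remainder only as a rough check, scoring the software against hand-counted nuclei because some cells may divide within six hours.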